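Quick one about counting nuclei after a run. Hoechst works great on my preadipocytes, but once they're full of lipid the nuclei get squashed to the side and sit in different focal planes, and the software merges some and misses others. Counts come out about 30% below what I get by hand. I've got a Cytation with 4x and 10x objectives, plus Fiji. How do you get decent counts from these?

I'd take a short z-stack at 10x, flatten it, and count with StarDist in Fiji. The stack recovers nuclei that are out of focus, and StarDist separates touching ones much better than thresholding does.

1. Fix in 4% paraformaldehyde for 15 minutes, then stain with Hoechst at 2 to 5 µg/mL for 20 minutes. Wash gently and leave some liquid behind, since fat cells lift easily.
2. Start with seven to nine slices about 10 µm apart, checking that they span the highest and lowest nuclei. Use a montage or the same four or five positions in every well, because differentiation is patchy. Keep the brightest nuclei below saturation.
3. Make a maximum projection and subtract the background with a rolling ball a few times wider than a nucleus. If it looks hazy, try focus stacking in Gen5.
4. Enable the StarDist and CSBDeep update sites and run the versatile fluorescent nuclei model on its defaults. Lower the probability threshold to about 0.3 or 0.4 if it misses dim nuclei. Filter out small debris, but avoid a circularity filter, which would discard the squashed nuclei.
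5. Compare with hand counts in about ten fields, from lean to very fatty. Agreement within 5 to 10% is fine, provided the error doesn't grow with lipid content. Then lock the settings and run it as a macro.

Before reimaging, try StarDist on a few existing pictures and overlay the outlines. If most of your errors were merged pairs, that alone may solve it. Blurred or absent nuclei need the stack.

If the densest wells remain uncountable, lyse them and measure DNA with PicoGreen or CyQUANT, sampling below the fat layer. Use unfixed wells for that, so decide before fixing. Either method includes undifferentiated cells, so if differentiation varies between groups, add BODIPY 493/503 when imaging and report lipid area alongside the counts.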